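Look at an intact sheet of cultured cells and you might declare it uninfected. Yet mild Newcastle disease vaccine vectors can infect some cell lines while barely changing their appearance. If you count infected wells by visible damage, your count comes out low, because you have asked the cells to suffer conspicuously as well.

Now take the yeast two-hybrid test, in which binding between two proteins lets yeast grow. If the cell rapidly destroys one partner, a real interaction can give no colonies, probably because too little of that partner remains. The biology is quite different, but each test has a hidden entry requirement, and those who fail it join the true negatives.

Keep that in mind for this problem.

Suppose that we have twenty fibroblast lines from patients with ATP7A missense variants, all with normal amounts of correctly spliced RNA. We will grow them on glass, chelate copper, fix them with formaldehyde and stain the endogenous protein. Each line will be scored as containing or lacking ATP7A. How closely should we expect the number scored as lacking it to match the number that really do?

Where we had infection or binding, we now have the presence of a protein. Where we needed damage or a lasting partner, we now need molecules packed into the trans-Golgi network. Endogenous ATP7A spread over a whole cell fades into the background. So expect the score to exaggerate protein loss, and to assign some trafficking defects to degradation. Unlike the yeast partner, this protein may be perfectly stable, so blocking its destruction is not our remedy.

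The analogy cannot tell us the size of the error. The limited evidence on ATP7A suggests that most unstained lines with normal RNA retain the protein, so suspect failed Golgi localisation first. Mark every blank line as unresolved, and run it on a Western blot beside healthy and ATP7A-deleted cells. A normal band identifies a failure to concentrate. Reserve the suspicion of instability for lines whose band is weak or missing.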